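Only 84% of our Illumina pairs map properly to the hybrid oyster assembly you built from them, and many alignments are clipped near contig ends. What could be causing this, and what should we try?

My best bet is fragmentation where divergent haplotypes or repeats broke the assembly, which is common in oysters. Pairs spanning those breaks lose their proper flag. Run samtools flagstat, then recalculate excluding 1 kb at contig ends. Recovery to around 95% would implicate the breaks.

- If duplicated BUSCOs and half-depth contigs are common, run purge_dups, checking that completeness holds.
- If depth is normal and mates land on different contigs, scaffold and fill gaps with the long reads.
- If clipping also clusters inside contigs, break joins that long reads don't support, then polish.
- If many reads are unmapped, check for adapters, contamination and missing sequence.

Remap after each change. If little improves, reassemble with Flye given roughly 30× long reads, or add HiFi from the same oyster.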